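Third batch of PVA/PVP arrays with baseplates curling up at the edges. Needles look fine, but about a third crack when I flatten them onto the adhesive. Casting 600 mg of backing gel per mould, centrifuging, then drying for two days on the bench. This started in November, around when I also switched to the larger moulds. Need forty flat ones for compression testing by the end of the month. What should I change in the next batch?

My best bet is overdrying: November heating lowers indoor humidity, leaving PVA/PVP shrunken and brittle. Dry the next batch in a closed box over saturated potassium carbonate (about 43% RH, with plenty of excess solid), allowing three or four days.

The larger moulds probably contribute, since 600 mg now spreads thinner. Scale the fill by area to restore your old thickness. If cracking persists, add 1% w/w glycerol to the backing gel, bearing in mind that it can migrate and soften needles.

Cast about sixty with the scaled fill in the box, plus a few at each fill on the bench to separate the causes.

Curled arrays often relax after a few hours at 75% RH. Before compression testing, equilibrate everything at one humidity, because moisture changes needle strength.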